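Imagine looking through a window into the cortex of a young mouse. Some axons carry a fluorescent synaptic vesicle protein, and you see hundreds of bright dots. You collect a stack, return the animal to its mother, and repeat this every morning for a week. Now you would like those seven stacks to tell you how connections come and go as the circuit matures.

A specialist would notice at once that the label marks vesicle clusters in immature axons. Such clusters slide, break apart and join up within minutes, and you looked once a day. If you pair dots by position, a cluster that merely changed address becomes one death and one birth.

Could you keep just the big dots? They travel too. Could you search farther away? You would catch the neighbors. Worse, younger clusters travel more, so ordinary settling down can look like falling turnover.

What survives all this shuffling within a volume is the count. So count the same volume with unchanged settings, divide by that volume, and report the percentage change in density. Call it net change, because equal additions and removals cancel.

To follow a particular dot, film it, taking a stack every half minute for up to half an hour at each age. Score movement, splitting and merging there. Our evidence is limited, and the overnight error has not been measured, so let your own movies show how far your dots wander.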